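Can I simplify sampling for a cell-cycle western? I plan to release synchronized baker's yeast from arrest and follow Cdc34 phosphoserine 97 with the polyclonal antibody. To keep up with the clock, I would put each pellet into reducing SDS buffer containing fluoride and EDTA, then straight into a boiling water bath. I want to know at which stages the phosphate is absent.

That shortcut could make it look absent at every stage. This site is undetectable after hot SDS extraction, even with your inhibitors, yet it gives a band after glass-bead lysis.

Is the heating itself to blame? That would be my tentative guess, though skipping the beads might instead leave the phosphorylated pool unextracted or allow phosphatases a moment to act.

You can keep up with the clock by spinning each sample at 4°C and freezing it at once in liquid nitrogen. Later, wash the pellets in water and resuspend each in 300 µl of 50 mM Tris-HCl pH 7.5, 150 mM NaCl, 5 mM EDTA, 1% Triton X-100 and 50 mM NaF, plus protease inhibitors. Beat with 0.5 mm acid-washed glass beads to about 5 µg/µl, usually three one-minute bursts. Run about 50 µg in Laemmli buffer, skipping the boil out of caution.

Probe total Cdc34 too, and include a viable mutant lacking the site. Use beads for the whole time course and leave the water bath off.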